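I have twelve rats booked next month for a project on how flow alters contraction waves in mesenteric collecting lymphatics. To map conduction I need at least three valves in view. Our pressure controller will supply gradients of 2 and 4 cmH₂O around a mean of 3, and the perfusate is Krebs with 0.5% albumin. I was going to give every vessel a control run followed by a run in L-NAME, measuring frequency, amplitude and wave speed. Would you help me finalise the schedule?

As scheduled, you will probably have almost no inhibition for L-NAME to block. Segments that long rarely respond in ordinary albumin Krebs, apparently because their resistance keeps shear low. Divide the vessels into two sets.

For mapping, keep the length and include 1 mM L-arginine, the nitric oxide precursor, throughout the luminal solution, tubing and pipettes. Most vessels should then beat more slowly and weakly under flow. Label these data as enhanced responses.

For mechanism, cut separate two-valve pieces and leave arginine out. Record before and after 100 µM bath L-NAME for 20–30 minutes. In the mapping set, arginine would often overcome that dose, and raising it to 1 mM would itself erode contractions.

In both sets, use matched pipettes with roughly 100 µm outer tips and equilibrate for 45–60 minutes at 37°C. Run 3/3, 4/2 and 5/1 cmH₂O for two minutes apiece, then require 75% amplitude recovery within ten minutes at 3/3.

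Spend your first rat on a pilot, since experience with this is narrow and wider pipettes might make supplementation unnecessary.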